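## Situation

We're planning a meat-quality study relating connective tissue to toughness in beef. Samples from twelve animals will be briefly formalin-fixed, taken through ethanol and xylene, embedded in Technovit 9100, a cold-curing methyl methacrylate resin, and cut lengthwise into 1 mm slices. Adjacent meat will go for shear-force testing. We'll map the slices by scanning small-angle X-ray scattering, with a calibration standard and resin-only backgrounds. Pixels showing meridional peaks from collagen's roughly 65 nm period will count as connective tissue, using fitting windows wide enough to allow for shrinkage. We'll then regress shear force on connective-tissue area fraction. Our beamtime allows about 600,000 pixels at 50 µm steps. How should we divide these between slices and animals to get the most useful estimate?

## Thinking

Let's see what the budget buys. At 50 µm steps, 600,000 pixels cover 1,500 square millimetres, or 125 per animal. Twelve animals need a correlation near 0.58 just to reach significance, so I wouldn't drop any. Fascicles are millimetres across, which favours several separated fields of about 5 by 5 mm.

But will a positive pixel mean what we want? Wide windows handle shrinkage, and muscle's main axial repeats, near 43 and 14 nm, should be distinguishable using several collagen orders. Those arguments concern peak position, though, and we also need peak height.

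Collagen's low orders arise largely from the density difference between overlap regions and gaps containing solvent. Protein has roughly 0.44 electrons per cubic ångström, water 0.33 and cured methacrylate about 0.38. Filling the gaps with resin roughly halves the contrast, leaving perhaps a quarter to a third of the intensity. Dehydration and polymerisation could further disorder the repeat in briefly fixed tissue. Subtracting a resin background cannot restore that signal, and the calibration standard wouldn't reveal its loss. We risk scoring real connective tissue as absent.

Could the millimetre of thickness rescue us? It adds signal, but each ray then crosses around twenty muscle fibres, each wrapped in collagen. With excellent sensitivity, nearly every pixel could count. With poor sensitivity, only thick, favourably oriented sheets would. So the area fraction may largely reflect the detection limit, which embedding shifts by an unknown amount. More pixels won't fix that.

I'm fairly confident of that weakness, although I can't tell whether the resin will merely dim the peaks or effectively erase them. Before embedding the study samples, I'd compare adjacent fixed pieces, one hydrated and one embedded, at the intended exposure, and switch to hydrated slices if thin septa disappear. I'd also use mean integrated collagen peak intensity, normalised for thickness and transmission, as the predictor. Then scan all twelve animals, with five well-separated slices each and about 10,000 pixels per slice.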